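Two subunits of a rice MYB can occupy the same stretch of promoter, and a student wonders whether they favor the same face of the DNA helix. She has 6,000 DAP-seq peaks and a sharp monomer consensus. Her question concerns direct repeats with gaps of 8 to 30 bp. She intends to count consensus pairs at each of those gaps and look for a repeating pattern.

Peaks arise because protein retains fragments carrying bases its subunits prefer. When half-sites sit about 0–1 bp apart, one half's preferences can change, so full-length motifs must be learned and tested before declaring absence. Here the gaps start at 8 bp, so each subunit should read its ordinary motif, and counting is appropriate. For each gap, she should divide observed pairs by those expected from a background preserving monomer abundance. Enrichment at start-to-start distances near multiples of 10.5 bp would support a preference for the same helical face.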